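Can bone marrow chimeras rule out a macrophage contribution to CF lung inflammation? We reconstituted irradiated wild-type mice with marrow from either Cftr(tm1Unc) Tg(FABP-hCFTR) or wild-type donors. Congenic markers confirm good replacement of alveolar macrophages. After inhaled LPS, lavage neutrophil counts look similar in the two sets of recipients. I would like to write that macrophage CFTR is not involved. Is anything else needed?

The usual approach is to confirm engraftment and treat donor genotype as proof of deficiency, but that fails with these donors. Their human CFTR transgene travels with the marrow. Despite its intestinal promoter, it is expressed in marrow-derived macrophages and has been reported in alveolar macrophages too. You may have replaced one CFTR-expressing population with another.

Make new chimeras using Cftr-null donors that have no rescue transgene, with their wild-type littermates as control donors. Adding recipients or putting the transgene in both arms will not create a deficient group.

Then sort donor-derived macrophages from old and new recipients. Test DNase-treated RNA for the disrupted mouse region and for human CFTR, using wild-type macrophages, CFTR-expressing human epithelium and reactions without reverse transcriptase as controls. Follow up with an antibody that detects the protein from either species.

It is not established that the transgene restores macrophage function, so your result could still hold. Until you repeat it, say that the grafts lacked mouse Cftr but probably expressed human CFTR, and leave the macrophage contribution unresolved.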